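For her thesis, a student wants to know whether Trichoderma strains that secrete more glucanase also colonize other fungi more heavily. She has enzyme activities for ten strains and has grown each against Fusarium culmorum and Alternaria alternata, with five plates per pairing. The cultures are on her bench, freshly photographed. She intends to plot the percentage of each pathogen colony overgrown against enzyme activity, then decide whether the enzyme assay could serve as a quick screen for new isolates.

**1. Why could her planned plot lead to the wrong decision?**

Percentage overgrowth describes only the visible surface. One strain may pack far more mycelium into a given area, while another may enter along the agar below the pathogen. A real relationship with glucanase could thus disappear from her plot. Because the route of invasion depends on the host, the error may also differ between her two pathogens. The evidence is too limited to supply a correction factor, but vertical sections through the contact zones of spare plates can show what her strains do.

**2. How should she obtain a better measure?**

She should count Trichoderma DNA copies in the complete pathogen colony by absolute qPCR. The harvest is decisive, since the assay cannot count growth left on the plate. After recording sporulation, she gathers all mycelium within the pathogen's outline, including the overgrowth and the layer against the agar, and excludes Trichoderma outside it. She weighs, freezes and homogenizes each harvest separately and extracts a weighed portion.

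She needs Trichoderma-specific primers that give no signal from either pathogen alone. Their target must have equal copy number across strains, ideally one per genome. With tenfold dilutions of a known standard, she fits Cq = a + b × log10(copies) and checks that 10^(−1/b) − 1 is roughly 90–110%. She also dilutes extracts to test for inhibition. She then calculates:

N = 10^((Cq − a)/b)

Copies per colony = N × dilution factor × (elution volume/template volume) × (harvest mass/extracted mass)

**3. How does she use these counts to judge the screen?**

She averages log10 copies over replicate plates and plots each strain's mean against its enzyme activity, separately for each pathogen. A difference d between means represents a 10^d-fold change. She avoids Trichoderma's fraction of total DNA, which pathogen decline alone can raise. A strong relationship would support trying the screen on new isolates, provided heavy sporulation does not explain it. Dead cells also contribute DNA, and the relationship would not prove parasitism or disease control.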